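Copper strips sulfur from sediment extracts before pesticide analysis. I read that fine powder destroys certain pesticides, yet coarse, acid-activated, rinsed granules spare them in solvent, probably because they expose less surface. Forecasts from powder exaggerate the loss.

Marble burying, a mouse anxiety test, has a similar catch. Ordinary mice bury about half the marbles, but mothers with their pups bury hardly any, leaving a drug nothing to reduce. Both forecasts describe their source better than their target.

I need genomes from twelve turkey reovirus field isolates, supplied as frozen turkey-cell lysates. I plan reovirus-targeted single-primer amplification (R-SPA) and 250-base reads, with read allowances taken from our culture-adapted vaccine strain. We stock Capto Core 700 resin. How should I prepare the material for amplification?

My allowance also comes from a different class of sample, and will credit the newcomers with that class's properties. The vaccine strain is my powder, or my ordinary mouse, so I suspect I'm overestimating viral reads and risking incomplete genomes.

In chicken cells, resin plus R-SPA typically leaves field isolates only 1–5% viral, though an adapted strain can exceed half. Removing host rRNA usually lifts them above 50%. Turkey cells need checking. After two resin rounds and extraction, I'll hybridize probes matching turkey 18S, 28S and mitochondrial RNAs, digest with RNase H, then DNase I, and bead-clean before reverse transcription. I'll pilot three isolates with and without this step, and pool on their measured viral shares.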